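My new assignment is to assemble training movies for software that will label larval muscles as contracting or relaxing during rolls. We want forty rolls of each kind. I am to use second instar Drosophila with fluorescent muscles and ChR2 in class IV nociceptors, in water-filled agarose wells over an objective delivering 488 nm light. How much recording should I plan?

Eighty rolls is the tempting answer, but that would leave me with only about sixteen relaxing examples. With this preparation, contracting views outnumber relaxing ones by about four to one. Sorting by direction won't help me, since clockwise and counterclockwise are already roughly level.

I'll hand-label about twenty rolls first, using old movies if we have them. If the classes are even, nothing needs changing.

If they aren't, I'll try moving the stimulus overhead and see whether the majority flips. That's a gamble, because my imaging light also activates ChR2 and I don't know that I can turn it down enough.

Extra recording works whatever the cause. Six rolls per relaxing example, a figure yet to be checked in practice, makes 240. Only a small minority of larvae roll, so animals will be the big expense.

Driving the downstream Goro neurons gives both orientations, but might not enrich my rare class, and some rolling pathways go around them. I'll plan around 240 rolls. If that proves too costly, I'll score twenty Goro rolls and move over only if relaxation is more frequent.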